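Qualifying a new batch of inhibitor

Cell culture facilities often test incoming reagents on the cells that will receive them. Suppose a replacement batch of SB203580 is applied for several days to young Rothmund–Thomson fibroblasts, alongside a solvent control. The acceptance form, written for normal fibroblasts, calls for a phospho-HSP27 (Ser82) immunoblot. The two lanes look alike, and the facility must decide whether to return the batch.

Good inhibitor can fail this test. Ser82 is open to several kinases, and its phosphorylation can persist in these patient cells after p38 has been shut down. Acceptance should rest on p38's immediate substrate, MK2. Probe both lysates for total MK2, with clear separation at 45–50 kDa. The solvent lane must show two bands for the test to count. The batch is active if the upper, activated band vanishes and the lower remains. Because observations in this syndrome are few, compare both markers in the facility's own strain before relying on HSP27.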